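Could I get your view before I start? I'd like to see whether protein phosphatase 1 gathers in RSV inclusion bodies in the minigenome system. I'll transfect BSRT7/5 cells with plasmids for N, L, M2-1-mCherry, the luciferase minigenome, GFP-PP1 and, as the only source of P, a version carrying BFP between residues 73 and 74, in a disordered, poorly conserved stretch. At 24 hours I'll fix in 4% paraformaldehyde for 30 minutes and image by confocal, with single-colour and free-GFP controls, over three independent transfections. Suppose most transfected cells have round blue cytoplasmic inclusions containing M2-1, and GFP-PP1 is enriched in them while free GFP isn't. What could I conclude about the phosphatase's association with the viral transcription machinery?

The first consideration is whether P still works with BFP inside it, since it is the only P present and inclusions can form from N and P without transcription. To undermine the interpretation, the insertion would have to disrupt a binding site or P's assembly. A disordered, poorly conserved stretch is a favourable location, and a fluorescent protein's termini lie close enough together for flexible flanks to accommodate it. The insertion spares the N-terminal site for unassembled N, the oligomerisation domain and the C-terminal regions that bind L and nucleocapsids. The PP1 docking motif, around residues 81–87, and the M2-1 site just beyond it are closer, but remain intact. Round inclusions containing M2-1 would themselves show that important interactions survive. Some loss of efficiency is plausible, but wholesale inactivation is unlikely, and comparing luciferase with untagged P and a sample lacking L would readily check it.

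The second consideration is passive entry of an overexpressed fusion into a dense compartment. The lack of free-GFP enrichment argues against the tag being responsible, and single-colour controls address bleed-through from bright inclusions. PP1 could have some general affinity for the condensate, but P's docking motif offers a more direct explanation. Fixation is also unlikely to create consistent enrichment of the fusion while leaving GFP unenriched.

The supported conclusion is that GFP-PP1 is selectively recruited to RSV inclusion bodies, where P and M2-1 concentrate, and that recruitment needs no viral components beyond those supplied. This is good evidence of spatial association with the transcription machinery, most plausibly through P. Confocal overlap alone does not establish direct binding, dephosphorylation of M2-1 or the behaviour of endogenous PP1 during infection. Loss of enrichment with a P docking-motif mutant, such as F87A, would be the natural test of the recruitment route.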